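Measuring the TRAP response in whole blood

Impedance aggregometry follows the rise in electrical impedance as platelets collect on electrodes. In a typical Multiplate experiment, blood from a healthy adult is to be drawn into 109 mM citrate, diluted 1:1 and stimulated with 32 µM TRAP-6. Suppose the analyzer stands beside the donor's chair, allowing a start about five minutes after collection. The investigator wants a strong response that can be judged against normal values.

An immediate run in the customary calcium diluent can make normal platelets look sluggish. The response is then about 30% below its 30-minute value and about 20 units below that in plain saline. Only later does replacing the calcium bound by citrate pay off, with a gain of about 20 units over saline from 30 minutes onward.

If the tube is open to choice, use hirudin with plain saline, which responds most strongly and loses only about 10% at five minutes. Count platelets in EDTA, because they clump in hirudin, and keep hirudin and citrate ranges separate.

If citrate must be run at five minutes, use plain 154 mM NaCl with its own reference range. The larger signal has not been shown to improve diagnosis. Handling might also contribute to the reversal, so first split tubes from five or six donors and compare equally warmed diluents at five and 30 minutes, swapping channels between donors. Keep calcium if it wins at both times.

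For all other citrate work, wait 30 to 120 minutes and dilute in 154 mM NaCl with 3 mM CaCl₂.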